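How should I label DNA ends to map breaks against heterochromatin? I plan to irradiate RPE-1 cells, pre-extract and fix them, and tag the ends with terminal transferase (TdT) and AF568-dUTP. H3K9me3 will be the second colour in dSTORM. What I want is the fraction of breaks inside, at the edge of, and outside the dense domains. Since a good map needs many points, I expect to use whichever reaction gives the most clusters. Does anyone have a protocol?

Pick the reaction by how many clusters irradiation adds. Every background cluster also gets assigned to a chromatin compartment, so the fullest map could largely be a map of background.

In cells prepared like yours, shortening the incubation or adding more natural dNTPs is reported to lower the count. Nobody has established that the clusters which vanish are breaks. Here is how to choose.

1. Fix and permeabilize irradiated and untreated coverslips together.
2. Mix 94 µL reaction buffer and 4 µL TdT from the Click-iT TUNEL kit. Add AF568-5-dUTP to 50 µM and dNTPs to 10 µM. It is unclear whether that figure is per nucleotide, so begin by treating it as the total.
3. Incubate on the coverslips for 12 hours at 37 °C in a humid chamber. This is a usable starting point, with no proof that it beats the alternatives.
4. Label two more irradiated and untreated pairs, one for just an hour and the other for 12 hours with 100 µM dNTPs.
5. Include a coverslip without TdT at each incubation time.
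6. Count clusters per nucleus with the same thresholds everywhere, and subtract untreated from irradiated for each reaction.
7. Keep the starting recipe if its difference is clearly the biggest and its no-TdT count is low. Otherwise, use the biggest difference among reactions with low no-TdT counts, and let speed break a tie.

Step 6 matters most, and it carries over to the map. Count clusters in each chromatin compartment, subtract the untreated count for that compartment, and only then calculate fractions. Damage can add nicks too, so co-stain Ku if your claim concerns double-strand breaks.

Some breaks may give no signal at all. Label untreated cells in every run, and present your map as the distribution of radiation-added signal across the three compartments.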